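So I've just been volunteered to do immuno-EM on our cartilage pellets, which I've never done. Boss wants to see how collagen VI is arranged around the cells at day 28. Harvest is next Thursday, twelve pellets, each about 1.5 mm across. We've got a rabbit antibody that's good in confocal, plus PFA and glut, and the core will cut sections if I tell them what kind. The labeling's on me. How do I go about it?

Ask the core for LR White embedding without osmium, cured at 50 °C, and 80 nm sections on nickel grids. On Thursday, halve the pellets and fix for three hours in phosphate-buffered 4% PFA, eight with 0.1% glutaraldehyde and four without.

Float grids on 50 mM glycine (15 minutes), 1% BSA (30 minutes), then primary overnight at 4 °C, trying one, five and ten times your confocal concentration. Wash, apply 10 nm anti-rabbit gold (1:30, one hour), wash, fix in 1% glutaraldehyde, rinse in water and contrast with uranyl acetate. Include rabbit IgG controls, and keep grids wet throughout labeling.

Order the gold now, and test semithin sections by fluorescence first. Keep two PFA-only pellets unembedded for hyaluronidase treatment and pre-embedding labeling if those stay dark. If the matrix fluoresces but gold is sparse, test whether unconjugated goat anti-rabbit followed by anti-goat gold, in IgG-free BSA, raises counts by adding binding sites.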